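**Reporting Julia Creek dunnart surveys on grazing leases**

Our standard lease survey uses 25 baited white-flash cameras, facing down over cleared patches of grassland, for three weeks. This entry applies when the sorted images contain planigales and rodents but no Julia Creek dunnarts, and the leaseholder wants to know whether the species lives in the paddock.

1. Disregard bycatch as evidence of absence. These cameras can record planigales readily yet detect resident dunnarts about a tenth as often per night as box traps.
2. Check this setup on occupied grids, because results vary between labs. Divide independent dunnart detections by working camera-nights to obtain p.
3. Report P = 1 − (1 − p)^n for your n camera-nights, because it estimates your chance of detecting a resident population.
4. If P is low, write "inconclusive", since even an occupied paddock could yield nothing. Recommend box traps unless rats are filling them.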